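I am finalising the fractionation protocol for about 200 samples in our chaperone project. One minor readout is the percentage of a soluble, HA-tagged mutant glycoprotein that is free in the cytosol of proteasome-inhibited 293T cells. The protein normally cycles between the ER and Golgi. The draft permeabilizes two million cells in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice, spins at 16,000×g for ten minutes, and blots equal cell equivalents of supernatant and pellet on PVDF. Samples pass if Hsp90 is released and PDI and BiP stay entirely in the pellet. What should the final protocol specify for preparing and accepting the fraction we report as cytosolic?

My markers and my glycoprotein all start in the ER lumen, but they do not spend their lives in the same places. PDI and BiP sit overwhelmingly in the ER, whereas the mutant also occupies transport carriers, the intermediate compartment and the Golgi. Clean PDI and BiP blots therefore tell me that the ER held, and say little about the rest of its route. If the true cytosolic pool is small, a modest contribution from those compartments could dominate it.

Digitonin acts through cholesterol, which is scarce in the ER and more plentiful across the Golgi. At 0.01% on ice, with only 10 µg for two million cells, I expect most Golgi membranes to survive, but the ER is the least demanding test of that. Any leak would recur in every sample and look reassuringly reproducible. A membrane-anchored Golgi marker would pellet even from a punctured cisterna, so I need a soluble luminal one, such as Cab45.

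Intact membranes could mislead me too. Small vesicles that escape the opened cells will not reliably sediment in ten minutes at 16,000×g, and they could carry my protein with very little PDI or BiP. Cold suppresses new budding but does not remove existing carriers. Ultracentrifugation deals with these, although it cannot remove protein that has already leaked.

The other worries are smaller. Hsp90 release covers inadequate permeabilization, and equal cell equivalents keep the arithmetic honest. Proteasome inhibition may drive some cytosolic protein into aggregates, but those are properly excluded from a free pool. Cytosolic deglycosylation would shift the band without removing the HA epitope.

I will keep the digitonin step, respin the supernatant at 100,000×g for one hour at 4°C, and report that supernatant as cytosolic, counting both pellets in the total. Acceptance will require Cab45 to be detectable in the pellets and absent from the final supernatant, alongside the existing criteria. Vesicle carryover and Golgi leakage are unproven risks, but I am fairly sure the draft would miss either.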